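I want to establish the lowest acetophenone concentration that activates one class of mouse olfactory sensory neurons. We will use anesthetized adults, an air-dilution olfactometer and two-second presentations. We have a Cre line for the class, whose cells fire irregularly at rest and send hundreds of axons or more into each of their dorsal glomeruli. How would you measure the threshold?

Start from the fact that this threshold belongs to a crowd of similarly tuned cells with a common destination. Near the limit of detection, each contributes a change smaller than its resting variation. Their shared response adds up in proportion to their number, whereas independent noise grows only with its square root.

If you recorded a dozen neurons and stopped diluting when their average went flat, you could discard concentrations that the glomerulus still receives. In one Drosophila receptor class, terminal imaging resolves stimuli that such recordings miss, probably for this reason. I suspect the same in your mice, but breathing can correlate the cells' firing and shrink the gain.

So don't let an electrode null decide which concentrations are worth imaging. Express GCaMP with your Cre line, treat one glomerulus's labeled terminals as a single region, and average repeated presentations within each mouse. Begin where spiking is clear and descend several steps past its disappearance, interleaving solvent trials. Accept a response if it beats solvent and increases with concentration, ideally with confirmation in mitral or tufted cells.

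Report this as a threshold for terminal calcium. Presynaptic inhibition can alter that signal independently of firing, so any later claim that a treatment changes receptor sensitivity also needs spike dose-response curves.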